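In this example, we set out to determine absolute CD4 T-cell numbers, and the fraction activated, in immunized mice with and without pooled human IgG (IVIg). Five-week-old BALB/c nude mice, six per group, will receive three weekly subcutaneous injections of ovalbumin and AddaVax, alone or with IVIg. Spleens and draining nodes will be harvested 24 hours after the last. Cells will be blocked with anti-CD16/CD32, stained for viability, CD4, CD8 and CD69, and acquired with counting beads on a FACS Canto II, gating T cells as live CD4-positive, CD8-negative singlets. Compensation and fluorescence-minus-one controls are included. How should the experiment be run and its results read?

Nude mice lack a functional thymus, so at five weeks they have almost no mature T cells. In normal BALB/c mice, omitting CD3 would matter little, because CD4 T cells greatly outnumber CD4-bearing dendritic and innate lymphoid cells. Here those cells could dominate the gate, and neither the counts nor CD69 could be read as a T-cell response. Adding CD3 would only confirm the shortage.

We should therefore use immunocompetent BALB/c mice, adding CD3 to the panel. We then calculate CD4 T cells per organ from the cell-to-bead ratio, beads added and fraction sampled, set CD69 positivity with its fluorescence-minus-one control, and compare groups with each mouse as one replicate.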